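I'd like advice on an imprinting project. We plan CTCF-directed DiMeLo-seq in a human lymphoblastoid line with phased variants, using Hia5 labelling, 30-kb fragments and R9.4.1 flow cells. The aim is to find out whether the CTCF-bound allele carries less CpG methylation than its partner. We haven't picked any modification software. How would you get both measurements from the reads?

Notice that the two things you are comparing will differ in how much label they carry, and that the label affects the signal behind your other measurement. A caller confused by that overlap, probably because the resulting patterns are foreign to it, will be less accurate for one side of the comparison.

Your bound allele will carry more 6mA, and Megalodon's all-context model, the obvious way to get both marks, calls CpGs much less accurately amid 6mA. It could exaggerate or shrink the allelic difference, and the direction isn't established.

Give each mark its own analysis. For CpGs, use a hidden Markov model caller, either Nanopolish or nanoHiMe, as both remain accurate on adenine-methylated reads. After Guppy high-accuracy basecalling and minimap2 alignment, run `nanopolish index` and `nanopolish call-methylation`. Calculate each allele's methylated fraction using only log-likelihood ratios of at least 1.5 or at most −1.5. For binding, call 6mA with nanoHiMe in windows near 50 bp, since shorter ones are less accurate. Then match the two outputs by read identifier and position.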